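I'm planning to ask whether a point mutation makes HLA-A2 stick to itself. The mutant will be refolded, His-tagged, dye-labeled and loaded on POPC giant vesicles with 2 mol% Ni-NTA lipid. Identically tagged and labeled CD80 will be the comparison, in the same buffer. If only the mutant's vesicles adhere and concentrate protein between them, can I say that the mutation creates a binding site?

Many would blame the tag or nickel lipid, but your CD80 vesicles share both.

The gap is that the parent protein is presumed inert without being measured. Having no recognised self-interaction is poor assurance on a membrane, where high local concentration and common orientation probably let very weak ones take hold.

CD80 doesn't self-bind in this system, so it can't stand in for wild-type HLA-A2. You could be crediting the mutation with something the parent already does.

Ordinary class I peptide-MHC, refolded and labeled, can itself join these vesicles and collect at their interfaces. Prepare wild type in parallel, with the same peptide, labeling and surface density. For each, divide background-subtracted contact intensity by the sum of the free membranes, and compare means over at least three preparations. Only an excess over wild type points to the mutation. Since refolding, dye or aggregation might contribute, repeat with freshly size-excluded, mostly unlabeled protein before claiming a site.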